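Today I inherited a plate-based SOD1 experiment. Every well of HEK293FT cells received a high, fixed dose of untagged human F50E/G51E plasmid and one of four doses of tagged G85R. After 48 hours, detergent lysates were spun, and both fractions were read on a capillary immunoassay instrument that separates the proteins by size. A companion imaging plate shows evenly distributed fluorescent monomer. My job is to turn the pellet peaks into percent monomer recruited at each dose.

Every fractionated well contains G85R, so nothing tells me how much monomer pellets unaided. That amount is probably large. Two days of overexpression in these cells leaves untagged F50E/G51E roughly as insoluble as A4V, despite its nearly normal fold after purification. A capillary instrument will count that material just as a blot would. The imaging plate cannot fill the gap, since it measures the distribution of a different construct.

I will run another plate with monomer alone, wild type alone and A4V alone, matching expression, detergent and timing. For each, I will divide the pellet peak area by the supernatant peak area, correcting for dilution. Only a monomer ratio near wild type would let me use pelleting as the readout.

If it is high, I will report ratios with and without G85R at 24 and 48 hours. I cannot subtract a fixed blank, because the pair can lower each other's insolubility early and both pellet later. Differences would show mutual influence, but these peaks cannot give me percent recruited.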